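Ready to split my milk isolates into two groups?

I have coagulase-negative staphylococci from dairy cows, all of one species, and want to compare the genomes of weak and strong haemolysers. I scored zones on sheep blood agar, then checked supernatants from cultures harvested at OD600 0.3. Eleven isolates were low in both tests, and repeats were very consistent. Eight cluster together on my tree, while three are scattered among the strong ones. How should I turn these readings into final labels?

Test those eleven from denser cultures first. Matching density makes the comparison fair at that point in growth, but strains need not develop their activity at the same point. In *Brachyspira hyodysenteriae*, an isolate can be weak on agar and at OD600 0.25, yet equal a strong reference at 0.55. Neither tight repeats nor agreement with plates rules this out. Its frequency and mechanism are unknown, and you will have to check whether it applies to your species.

1. Run pilot growth curves and choose an early and a distinctly later harvest. The *Brachyspira* densities may not suit your organism, medium or photometer.

2. Grow independent cultures to both targets, including a strong reference and a known weak control at each. Begin with your three scattered isolates and one from the cluster.

3. Incubate the supernatants with washed sheep erythrocytes, including sterile broth and detergent controls. From the absorbances, percentage lysis is 100 × (sample − broth)/(detergent − broth). Dilute if lysis saturates, since the ceiling can make unequal samples look alike.

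4. Compare each isolate with the reference within each density. Correct for multiple comparisons, and weigh the gaps against the scatter of your controls.

5. Assign weak only when an isolate is clearly lower at both harvests. If it closes the gap, call it strong in capacity and flag it as density dependent. Leave anything with only early data unresolved, and sample later if activity is still climbing.

6. Run the genome comparison with and without the flagged isolates. They may carry the variants typical of strong strains, so calling even one weak can dilute an association.

Let the tree set your retesting order, but never relabel from it. That would make the association circular and could hide independent origins of weakness. If only the cluster stays weak, its variants may simply reflect ancestry. Neither label tells you whether an isolate causes mastitis.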